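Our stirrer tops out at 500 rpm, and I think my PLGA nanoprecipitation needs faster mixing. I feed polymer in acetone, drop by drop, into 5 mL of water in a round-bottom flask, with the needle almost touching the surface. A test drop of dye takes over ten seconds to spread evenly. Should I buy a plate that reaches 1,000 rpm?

Try lifting the needle first. Around 3 cm of free fall may mix five to eight times faster, whereas twice the rpm may give three to five times. Slow stirring can remove that benefit, so test gaps of 0, 1.5 and 3.5 cm at 200, 350 and 500 rpm each. Clamp the needle, film four drops per condition, and compare times to 95% uniformity against their scatter. These factors may not transfer to your solvent, so trust your own timings, and check particle size, polydispersity and yield before spending anything.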